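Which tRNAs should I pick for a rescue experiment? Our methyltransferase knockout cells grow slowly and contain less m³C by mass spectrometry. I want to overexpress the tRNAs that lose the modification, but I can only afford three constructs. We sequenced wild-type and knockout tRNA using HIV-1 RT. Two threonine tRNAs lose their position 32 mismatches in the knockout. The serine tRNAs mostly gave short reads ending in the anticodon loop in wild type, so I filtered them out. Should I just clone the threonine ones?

Those serine reads end right where m³C32 sits. Your enzyme may be stopping at the modification, in which case you filtered out real targets. Nearby modifications can also cause stops, so resolve this before cloning.

Remake the libraries with ProtoScript II. People expect an M-MuLV derivative to stall, but overall fidelity is a poor guide here, as is performance on m¹A. At m³C it generally gets through more often than HIV-1 RT, with a little more misincorporation than that enzyme or RT-1306. Run it in the standard buffer plus 1 mM dNTPs and 10 mM DTT at 42 °C for one hour, followed by 35 °C for 16 hours. Ligate the second adapter to the cDNA so that truncations remain visible.

This preference is not established across sequence contexts or optimized buffers, so include a synthetic m³C oligo and count its stops and mismatches.

Also sequence an AlkB D135S-treated portion. Initially keep wild-type sites with at least 20 reads, 20% non-C calls and a value of 0.5 for 1 − (treated rate / untreated rate). Choose your constructs from those whose rates fall reproducibly in the knockout.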